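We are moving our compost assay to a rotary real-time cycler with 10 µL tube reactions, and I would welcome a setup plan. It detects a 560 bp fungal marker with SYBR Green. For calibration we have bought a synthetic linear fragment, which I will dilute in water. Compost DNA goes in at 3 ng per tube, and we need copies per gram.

Put non-target DNA, such as pUC19 checked for primer sites, into the entire master mix at 0.05 ng/µL final, or 0.5 ng per tube. Long amplicons can amplify sluggishly in DNA-poor standards, even linear ones, so compost counts may come out inflated despite a convincing calibration.

Run tubes with and without it, since evidence is limited and mixes differ. For each baseline-corrected trace, fit log10 fluorescence against four to six exponential cycles and compute percent efficiency as 100 × (10^slope − 1). Proceed when the fragment and compost values agree.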